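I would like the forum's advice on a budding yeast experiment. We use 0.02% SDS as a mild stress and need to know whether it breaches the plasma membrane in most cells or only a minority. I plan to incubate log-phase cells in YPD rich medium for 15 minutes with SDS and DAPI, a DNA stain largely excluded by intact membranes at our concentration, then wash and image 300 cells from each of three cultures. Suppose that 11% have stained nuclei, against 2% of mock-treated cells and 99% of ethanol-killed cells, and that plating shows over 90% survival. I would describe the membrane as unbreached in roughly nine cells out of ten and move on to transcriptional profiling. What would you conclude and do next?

Let's start with what a dark nucleus means: too little DAPI got in over 15 minutes to be seen. Could the stain simply work poorly in YPD, or wash out? Assuming the ethanol-killed cells were handled alike, their 99% staining rules that out. Could SDS micelles trap the dye? At about 0.7 mM, you are well below the micelle threshold in water, and although medium lowers that threshold, I doubt this is the main problem. Nor could counting error among 900 cells turn a majority into 11%.

But the killed cells stay open permanently, so they tell us nothing about detecting a brief opening. I know from yeast biology, rather than from your data, that these cells repair membrane wounds, and calcium entry is a common trigger for resealing. YPD supplies both calcium and energy. Having DAPI present throughout helps, yet a small hole that closes in seconds may admit too little to light up a nucleus.

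Does the plating settle it? No, because a resealed cell forms a colony just as an untouched one does. In fact, nine extra percentage points of staining is compatible with your survival figure even if DAPI marks only dying cells. You could get these same numbers whether SDS wounds a tenth of the cells or wounds nearly all and a tenth fail to recover. In the latter case, you could profile a wound response while believing you had excluded one.

To separate those readings, I would hinder resealing. Repeat the assay with and without enough pH-adjusted EGTA to chelate the medium's calcium, and include EGTA without SDS to show whether chelation alone makes cells leak. If most cells stain only with the combination, widespread wounding masked by repair becomes the likelier reading, though chelation could also make cells more vulnerable to SDS. If staining stays near 11%, your interpretation is stronger.

I think hidden wounding is a substantial risk, though far from certain. For now, report that about 89% of cells exclude DAPI, and run the EGTA comparison before profiling.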